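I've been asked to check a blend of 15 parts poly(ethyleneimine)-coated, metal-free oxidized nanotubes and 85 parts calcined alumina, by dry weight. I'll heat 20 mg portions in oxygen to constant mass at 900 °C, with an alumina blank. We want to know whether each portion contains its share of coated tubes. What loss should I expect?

I'm turning disappearing mass into an amount of one named thing, and that exaggerates whenever something outside the name disappears too. With these tubes, the familiar trouble is that they probably burn alongside their coating. Calling the early loss "polymer" can double or triple the real content, which is why that job needs nitrogen analysis.

But my named thing is tubes and coating together. Early burning may well happen, and it only moves loss from one temperature to another. By 900 °C both are gone, while the alumina remains.

So I expect 15%, or 3.0 mg per well-mixed portion. I'll run the programme as planned and report the total blank-corrected loss as coated tubes.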